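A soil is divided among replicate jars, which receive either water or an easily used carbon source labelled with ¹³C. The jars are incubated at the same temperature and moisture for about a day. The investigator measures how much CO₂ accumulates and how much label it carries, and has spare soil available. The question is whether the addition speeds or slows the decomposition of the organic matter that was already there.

Begin with the gas. If a fraction f is native and A denotes atom% ¹³C, mixing gives A_amended = fA_control + (1 − f)A_substrate. Therefore:

Native CO₂ = total CO₂ × (A_substrate − A_amended)/(A_substrate − A_control).

This counts only respired carbon. Microbes may switch to respiring the addition while degrading organic matter for nitrogen, so native CO₂ can fall without decomposition slowing. We also need the nitrogen flux.

Let M be ammonium-N per soil mass, produced at rate p and consumed at rate c. Then dM/dt = p − c, so concentration alone cannot reveal p.

Now label the ammonium to a ¹⁵N atom% excess E. Production adds no excess label, while consumption removes it in proportion to its abundance, giving d(ME)/dt = −cE. Expanding and substituting leaves dE/E = −p dt/M. With constant rates, M changes linearly, and integration gives:

p = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

For constant M, this becomes (M/t) × ln(E₀/Eₜ).

The procedure follows from these terms.

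1. Match every gas jar with three extraction jars, ideally covering glucose doses of roughly 20–1,300 mg per kg and water controls.
2. Mix 99 atom% ¹⁵NH₄Cl into the extraction jars at about 3 mg N per kg, keeping moisture equal. More nitrogen can dampen the response.
3. Sample gas at 4 and 24 hours. Extract at 0, 4 and 24 hours, shaking 10 g soil in 50 mL of 1 M KCl for an hour.
4. Filter, diffuse with MgO onto acid traps for about three days, and measure M and E.
5. Calculate amended minus control for each flux. Agreement strengthens a decomposition claim. Lower native CO₂ with higher p indicates decoupling and does not establish slower decomposition.

The derivation assumes steady rates and no return of consumed label, so stop at about a day and compare intervals. Pilot the highest dose, shortening the interval if ammonium runs low.

Evidence for this decoupling is narrow, and nitrogen-rich soils may differ. Microbial turnover or selective use of nitrogen-rich compounds could also raise p, and neither flux establishes long-term carbon storage.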